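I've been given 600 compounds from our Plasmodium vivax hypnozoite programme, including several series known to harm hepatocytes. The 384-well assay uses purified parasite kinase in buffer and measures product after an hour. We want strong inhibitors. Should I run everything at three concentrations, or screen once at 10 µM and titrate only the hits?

One high dose of potentially toxic compounds makes me pause. If living cells must do some work to generate a signal, poisoning them can hide the very effect I'm after. Hypnozoite imaging has this weakness: removal of damaged parasites appears to depend on healthy hepatocytes, so toxic doses can leave counts high and make a selective compound seem inactive.

But that takes a host cell and a parasite awaiting removal, and my wells contain neither. I'm measuring what a purified enzyme makes. A compound's ability to injure hepatocytes has nothing to act on here.

The single dose wins, at about a third of the wells. I'll screen at 10 µM with the usual vehicle and no-enzyme controls, then titrate the inhibitors. Inactive compounds get no lower-dose retest, whatever their record in liver cells.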